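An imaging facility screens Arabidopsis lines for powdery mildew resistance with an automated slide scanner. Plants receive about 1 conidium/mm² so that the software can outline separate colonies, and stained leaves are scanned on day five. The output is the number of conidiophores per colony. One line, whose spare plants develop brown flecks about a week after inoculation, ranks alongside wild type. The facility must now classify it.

Retest this line at about 100 conidia/mm², harvest on day seven, and set the scanner to report conidiophores per mm² of leaf. Mildew needs living cells, and infection-induced necrosis can start later and spread less when spores are few. An early scan of isolated colonies may therefore record the fungus before resistance acts.

Inoculate three-week-old mutant and wild-type plants together, checking deposition on agar-coated coverslips. Stain at least ten leaves per genotype, each from a different plant, with trypan blue. Image five random fields of about 0.16 mm² per leaf, and disable any filter that rejects dead or empty fields. Since colonies merge, divide the mature conidiophore count by the total area imaged. Treat plants as replicates and repeat the inoculation.

Confirm that uninoculated plants stay unmarked and that lesions precede harvest by about three days. Retain the sparse screen to compare early growth. These settings derive from a single mutant, and the separate contribution of density is uncertain. Scanning several doses per area on both days will test it.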